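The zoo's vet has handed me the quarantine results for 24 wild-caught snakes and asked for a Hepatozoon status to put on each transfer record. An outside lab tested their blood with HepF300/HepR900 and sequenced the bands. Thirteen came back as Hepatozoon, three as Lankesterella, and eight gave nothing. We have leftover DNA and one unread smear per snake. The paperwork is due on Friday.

My first impulse is to write thirteen positive and eleven negative, but the three Lankesterella reports do not answer the vet's question. Despite being designed for Hepatozoon, those primers lean toward eimeriorinids when both are in the sample. I could get the same clean read with or without Hepatozoon underneath. With over half this group infected, double infection is quite plausible.

So I will pencil in "Lankesterella present, Hepatozoon undetermined" for those three and send their DNA for HEMO PCR, which targets hemogregarines. Meanwhile I can read the smears. If I see gamonts, I have a hemogregarine infection. If I see none, I still have to wait, since microscopy misses low burdens. I will write "not detected" only once the second PCR is negative, and anything pending on Friday stays undetermined.

Melt-curve qPCR would also serve, and running it on all 24 might catch faint infections among the eight blanks.

I know of only limited evidence for this masking. To learn how strong it is with our material, I would need to test known mixtures.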